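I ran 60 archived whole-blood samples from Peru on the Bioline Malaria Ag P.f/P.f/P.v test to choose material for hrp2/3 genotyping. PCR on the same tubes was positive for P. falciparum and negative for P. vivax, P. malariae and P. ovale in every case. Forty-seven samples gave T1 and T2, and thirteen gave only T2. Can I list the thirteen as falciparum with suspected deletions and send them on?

A hasty falciparum call from T2 alone can mislabel P. malariae or P. ovale, which appear usually to give that same pattern. Untyped samples from places where they circulate are therefore coded as species unresolved. Laboratories report mixed findings on this, so check against PCR whenever you test untyped blood.

Your tubes, however, already have PCR results confirming falciparum and excluding the other three species. Go ahead and list the thirteen as proposed. Genotype hrp2 and hrp3 with the usual controls for amplifiable DNA, since a blank T1 does not itself prove deletion.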